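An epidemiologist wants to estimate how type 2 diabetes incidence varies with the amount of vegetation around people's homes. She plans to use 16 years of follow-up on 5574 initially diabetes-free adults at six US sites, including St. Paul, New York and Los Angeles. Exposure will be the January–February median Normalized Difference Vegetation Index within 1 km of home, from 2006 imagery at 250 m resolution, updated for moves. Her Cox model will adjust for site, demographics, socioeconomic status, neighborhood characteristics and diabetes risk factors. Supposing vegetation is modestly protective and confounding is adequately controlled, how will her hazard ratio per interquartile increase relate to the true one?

Because the model adjusts for site, the estimate rests on whether the index correctly ranks homes within each city. In January and February, St. Paul's deciduous trees are bare and its lawns are dormant or under snow, which gives values near zero. A leafy neighborhood can then resemble a paved one, with the remaining variation reflecting snow cover, evergreens and shadow. New York also loses much of its contrast, while Los Angeles is relatively green from winter rain.

This would matter little if winter merely lowered all values equally or shrank them by a common factor, since interquartile scaling would compensate. Instead, it scrambles the ranking at the cold sites and probably removes much of their real signal. The pooled interquartile range also comes to reflect climate differences between cities, so it represents a different amount of vegetation in each. Site adjustment repairs neither problem.

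Her hazard ratio will most likely lie closer to 1 than the true one, and a modest protective effect could appear null, although the altered scale prevents a precise prediction of the bias. She should use growing-season imagery or a full-year median, with snow and cloud masked, and should not read a null winter result as evidence that vegetation has no effect.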